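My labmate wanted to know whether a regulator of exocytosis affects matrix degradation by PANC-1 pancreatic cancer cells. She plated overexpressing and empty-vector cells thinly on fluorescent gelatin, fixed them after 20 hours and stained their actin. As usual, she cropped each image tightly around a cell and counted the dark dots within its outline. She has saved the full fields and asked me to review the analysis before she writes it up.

Review: Cropping may have discarded the largest effect. Protease exported in vesicles can perforate gelatin between cells, and altered exocytosis could affect this far more than local digestion.

Return to the full fields, provided their densities match. Express dots within outlines per degrading cell and all other dots per square millimetre of cell-free gelatin. Keep the two figures apart.

Next, film both lines on the same coating, since departing cells leave dots too. If the line with more remote dots moves no faster, travel probably does not explain the excess, and secretion deserves direct testing.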